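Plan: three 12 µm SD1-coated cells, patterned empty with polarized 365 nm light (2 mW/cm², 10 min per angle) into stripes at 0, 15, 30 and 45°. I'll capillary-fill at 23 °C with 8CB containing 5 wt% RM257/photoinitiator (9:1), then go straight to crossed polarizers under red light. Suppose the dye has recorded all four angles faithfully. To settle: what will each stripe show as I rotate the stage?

The dye holds the right angles, so I need to ask whether the liquid crystal can follow them. A nematic would, because it readily reorients after filling. But 8CB is smectic A from about 21 to 33 °C, and I'm filling at 23 °C. The additives will shift its transitions, but they would have to lower the smectic boundary by about ten degrees to give me a nematic. At 5 wt%, mostly a rod-like mesogen, I'd expect a smaller shift, so the mixture is probably still smectic.

That matters a great deal. A smectic will creep slowly into a 12 µm gap, perhaps incompletely, with its layers arranged by flow and broken into focal conic defects. Layers strongly resist bend and twist of the director, so surface anchoring can't readily repair that texture, and my plan includes no warming step to erase it. Uneven monomer distribution seems secondary, since dissolved monomer should largely travel with its host.

I also wonder about the red light. A birefringence of roughly 0.16 gives about 1.9 µm of retardation, close to three red wavelengths. Even a well-aligned stripe could therefore look dim at every angle, although that depends on the exact gap and wavelength and would not move its extinction positions.

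As planned, I expect mottled, fan-like or flow-streaked stripes, with small domains darkening at different stage angles and at best a weak trace of the pattern. I shouldn't expect four clean extinctions. I'd fill with both cell and mixture isotropic, at around 50 to 55 °C, shielded from UV and blue light, then cool slowly through the nematic phase into the smectic. Cells already filled can probably be rescued the same way. Each stripe should then go dark every 90°, with extinctions offset by 0, 15, 30 and 45° and maximum brightness 45° from each, while some defects remain at the stripe boundaries.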